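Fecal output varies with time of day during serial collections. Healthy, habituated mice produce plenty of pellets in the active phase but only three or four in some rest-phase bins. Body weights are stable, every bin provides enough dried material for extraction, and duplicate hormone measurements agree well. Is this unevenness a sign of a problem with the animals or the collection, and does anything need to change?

No, this is normal, and nothing needs to change. Mice eat and defecate mostly during the active phase, so three or four pellets in some rest-phase bins is expected. Stable weights, sufficient material and good duplicates give you no reason to doubt the animals or the collection.

As you carry on, a few habits will help with interpretation:

1. Record the total dry mass for each bin. Hormone per gram can rise simply because there is less feces, so report the amount excreted per hour alongside concentration, provided you collect every pellet.
2. Homogenize the whole sample before weighing out an aliquot, since individual pellets vary. Keep the solvent ratio constant, for example 1 mL of 80% methanol per 50 mg for corticosterone metabolites.
3. Compare groups at the same time of day, and treat bins from one mouse as repeated measures.
4. Allow for the lag behind blood levels. For corticosterone metabolites, this is roughly 4 to 10 hours, and it is shorter during the active phase because gut transit is faster.

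If a future bin falls short, scale down the extraction or pool adjacent bins in the same way for every mouse. A closer health check would only be warranted if an animal's output dropped across the whole day, particularly with weight loss or reduced eating.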